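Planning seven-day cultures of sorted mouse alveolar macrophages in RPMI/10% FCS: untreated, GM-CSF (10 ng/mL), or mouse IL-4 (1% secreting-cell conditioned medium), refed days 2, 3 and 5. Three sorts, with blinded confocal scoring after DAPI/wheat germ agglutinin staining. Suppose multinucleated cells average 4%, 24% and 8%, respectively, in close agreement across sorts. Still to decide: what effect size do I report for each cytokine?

Let's put the three numbers on the board: 4% untreated, 24% with GM-CSF and 8% with IL-4 conditioned medium. Each sort supplies its own untreated baseline, so we can take differences within sorts. Before we do, we should ask whether anything changes what those differences mean.

We might worry that the conditioned medium is inactive or too dilute at 1%, hiding an IL-4 response. But we have a consistent doubling, which argues against an inactive preparation. Supernatants from secreting lines are commonly potent enough to use at around this dilution, and we replenish it three times. To hide a GM-CSF-sized response, underdosing would have to have cost us four fifths of the effect. We have no particular reason to suspect that, although a single dose cannot establish the maximum. It would matter for ranking the cytokines' full capabilities, but it doesn't alter the effect of the treatment we applied.

We should also remember that GM-CSF supports alveolar macrophage survival and proliferation. Denser cultures offer more contacts for fusion, and failed cytokinesis can also produce multinucleated cells. Those routes could contribute appreciably, but they are ways in which the treatment raises multinucleation. Since our endpoint is the proportion of multinucleated cells, the result holds as long as we don't call it a fusion rate.

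So we report GM-CSF at 10 ng/mL as an increase of 20 percentage points, from 4% to 24%, or sixfold over untreated. We report 1% IL-4 conditioned medium as an increase of 4 percentage points, from 4% to 8%, or twofold. We lead with the absolute differences, because ratios are sensitive to a small baseline, and give intervals from the three paired sorts. Both treatments increase multinucleation at day seven, with GM-CSF having much the larger effect under these conditions.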